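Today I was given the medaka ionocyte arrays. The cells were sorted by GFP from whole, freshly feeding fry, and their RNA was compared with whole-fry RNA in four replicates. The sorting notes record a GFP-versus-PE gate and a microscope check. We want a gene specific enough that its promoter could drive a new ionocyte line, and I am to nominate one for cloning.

Cloning the top hit could give us a pancreas line. Feeding fry have working digestive organs, whose cells may pass both checks through autofluorescence or weak reporter activity. Their enzyme transcripts are abundant and exclusive, so even a small, overrepresented population yields large ratios. Background flattens the ratios of modest ionocyte transcripts, and replicates cannot remove a contaminant that comes through every time.

I will annotate the leaders by organ, set aside any digestive block, and flag genes that follow it across the arrays. Then I will see where known ionocyte-restricted genes rank and draw candidates from at least that deep, even beyond the first hundred. Stress-like names get a look before rejection.

Nothing gets cloned until in situ hybridization in intact fry places it in ionocytes. Testing the sorted RNA by qPCR would only measure the same mixture again. I will try a dozen or more candidates, because many may fail. I do not know that our medaka sorts are affected, but the ranks of trypsin, elastase and chymotrypsinogen will be a quick check.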